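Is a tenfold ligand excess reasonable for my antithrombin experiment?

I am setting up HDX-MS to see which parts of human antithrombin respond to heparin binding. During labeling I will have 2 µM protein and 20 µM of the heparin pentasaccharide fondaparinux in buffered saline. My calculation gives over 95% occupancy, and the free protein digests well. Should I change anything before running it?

Go ahead with your excess. Trouble can arise with full-length heparin, where one chain holds several proteins and even equimolar amounts may cause blanket protection and peptide loss. There you would titrate from about five proteins per chain, labeling for 30 seconds or less, and check the outcome yourself because reports are mixed.

Fondaparinux, however, is five sugars long and binds a single antithrombin, so your occupancy calculation applies. Limiting it would only shrink your signal. Keep it at 20 µM during labeling, and compare coverage and uptake with free protein as usual.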